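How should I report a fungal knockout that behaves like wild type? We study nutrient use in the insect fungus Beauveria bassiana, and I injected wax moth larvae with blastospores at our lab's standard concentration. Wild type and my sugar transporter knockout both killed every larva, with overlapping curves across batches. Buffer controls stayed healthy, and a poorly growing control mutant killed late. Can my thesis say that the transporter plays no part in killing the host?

So far, you can say only that you detected no difference at that concentration. An inoculum that kills every larva may leave so much margin that a partly impaired fungus looks normal. Agreement between batches cannot exclude this, and your sick control shows only that a gross defect gets through. The informative comparison lies just below complete lethality, where even a threefold reduction can change the answer.

1. Make roughly threefold dilutions of wild type and inject them until you reach one that leaves some larvae alive. Let survival tell you what counts as low, however small the spore number already seems.

2. Run wild type and knockout together at a dose giving about 90–95% wild-type deaths, and at another about three times greater. Use more than 50 larvae per group, and keep the buffer controls.

3. If the dose is only a handful of spores, check the sampling error. With a Poisson average of m viable spores, relative variation is 1/√m and a fraction exp(−m) of larvae get none. Ten spores gives a tolerable 32% variation and almost no misses. Three leaves 5% uninfected. Disperse clumps, since these formulas assume separate cells.

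4. Keep watching well past your usual endpoint, because smaller inocula kill later.

5. Apply a log-rank test within each dose, and give both the timing of deaths and the proportion finally alive.

6. Plate each suspension to confirm equal viable doses, as a small shortfall here can imitate a defect. Repeat with separately grown cultures and, ideally, a complemented strain.

If the knockout lags only at the lower dose, the transporter probably makes a modest contribution. If it matches there too, your negative result is much stronger. This advice rests on limited work with bacteria in flies, so take doses and timing from your own pilot. Injection also leaves natural routes of entry untested.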